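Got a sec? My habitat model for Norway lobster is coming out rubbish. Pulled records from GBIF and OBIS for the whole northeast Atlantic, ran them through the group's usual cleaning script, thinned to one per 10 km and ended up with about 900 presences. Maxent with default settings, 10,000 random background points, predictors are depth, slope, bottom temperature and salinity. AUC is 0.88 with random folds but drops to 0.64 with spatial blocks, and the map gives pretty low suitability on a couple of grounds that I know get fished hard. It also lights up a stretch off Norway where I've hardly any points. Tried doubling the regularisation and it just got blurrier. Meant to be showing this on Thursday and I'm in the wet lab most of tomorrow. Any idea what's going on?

My best bet is that you're missing sediment. Nephrops needs mud to burrow in, and your predictors can't tell mud from sand or rock at the same depth. Sampling bias probably adds to it, and extra regularisation fixes neither. Treat 0.64 as the more honest score, since random folds flatter clustered data.

Start by overlaying raw and cleaned records on the EMODnet seabed substrate map, then work through these.

1. If the missed grounds are muddy and the Norwegian patch isn't, add mud percentage or substrate class. Check coverage first, because Maxent drops points with missing predictors.

2. If the records mostly trace survey coverage, your random background is making the model learn effort. Draw it from records of other benthic decapods, thinned the same way, and restrict it to about 20 to 800 m.

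3. If those grounds have raw records but few cleaned ones, count the losses at each step of the script. Coastal buffers and coarse land masks can remove sea loch and inshore records, and some filters reject gridded survey positions. Dropping records deeper than their bathymetry cell can also cost many shelf records, since bottom catches sit right at that cutoff. This varies between datasets, so check yours, and if the loss is large, reject only gross conflicts, such as a depth beyond 500 m located on the shelf. If there were never any records, add ICES DATRAS hauls later.

Norway may well be right, as Nephrops lives along that coast and in the Norwegian Deep, and could just be underreported in your download. A MESS map will show whether the model is extrapolating there.

For Thursday, do the overlay tonight, add sediment, restore any wrongly dropped records and trim the background. Leave ENMeval running while you're in the lab, with the same spatial blocks, linear, quadratic and hinge features, and multipliers of 1 to 4. Check that the first fit finishes before you go. Judge it by whether the known grounds appear, since a tighter background can lower AUC even when the map improves.

If time runs out, show the current map as preliminary, with the mud and known grounds outlined and the blocked AUC quoted.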